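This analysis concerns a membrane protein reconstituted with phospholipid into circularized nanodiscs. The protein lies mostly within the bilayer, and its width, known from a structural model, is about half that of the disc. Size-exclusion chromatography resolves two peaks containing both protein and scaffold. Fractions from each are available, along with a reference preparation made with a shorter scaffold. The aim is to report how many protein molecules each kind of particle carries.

Elution volume reflects the size and shape of the whole particle, and within a belt of fixed length, added protein takes the place of lipid. A disc with two copies can therefore be more compact than a disc with one, and ranking occupancy by elution order could invert the result.

1. We will subtract 2 nm from the nominal disc diameter to estimate the bilayer diameter. If two copies side by side reach or exceed it, we will expect an oval, lipid-poor particle.

2. We will estimate the lipid count for each occupancy as N = 2(A − nP)/a, where A is the area inside the belt, n is the copy number, P is the footprint including any pore, and a is about 0.6 nm². Deformation reduces A, so oval discs will hold fewer lipids than calculated.

3. If the second copy removes much of the lipid and adds little bulk outside the membrane, we will provisionally assign two copies to the later peak. The usual order may hold for large soluble domains, roomy discs or aggregates.

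4. We will keep the peaks apart and count copies in cryo-EM class averages from each. These counts will decide the assignment, because evidence for reversed elution is limited and the lipid explanation is an inference.

5. We will cross-check by gel densitometry calibrated with both purified proteins. Each disc has two scaffolds, so n is twice the molar ratio of protein to scaffold. We will not rely on total particle mass, since lost lipid can offset added protein.

6. We will not borrow a copy number from the reference, even if it co-elutes with a peak. Two copies in a longer belt can run with one copy in a shorter belt.

7. We will also image the reference to check its diameter, lipid density and protein structure. Discs can shrink below their nominal size, and a tight belt may alter conformation.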